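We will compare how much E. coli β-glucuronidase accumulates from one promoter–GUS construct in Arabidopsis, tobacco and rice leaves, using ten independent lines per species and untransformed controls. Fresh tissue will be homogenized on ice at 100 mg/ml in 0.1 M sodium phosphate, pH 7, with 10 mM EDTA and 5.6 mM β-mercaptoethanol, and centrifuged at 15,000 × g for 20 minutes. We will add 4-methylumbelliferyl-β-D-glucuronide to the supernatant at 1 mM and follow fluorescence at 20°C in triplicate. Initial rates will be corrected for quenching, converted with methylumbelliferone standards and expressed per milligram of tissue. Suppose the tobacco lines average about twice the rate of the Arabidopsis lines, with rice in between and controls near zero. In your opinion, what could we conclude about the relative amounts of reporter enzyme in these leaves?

I can turn rates into relative amounts only if each GUS molecule works equally fast in all three extracts, so I'll follow what each step does. Phosphate at pH 7 suits the bacterial enzyme and suppresses the acidic plant activity, consistent with the controls. EDTA binds inhibitory metals, while mercaptoethanol protects thiols and limits phenolic oxidation without removing the phenolics. Ice slows proteolysis, and assaying at 20°C slows every sample alike.

Homogenization, however, also breaks vacuoles, mixing cytosolic GUS with phenolics and other metabolites that differ greatly among these species. Centrifugation leaves these small molecules in the supernatant, and substrate goes straight into that, at only about a tenfold dilution of the leaf. Flavonoids and sugar acid lactones can inhibit β-glucuronidase at micromolar to tens of micromolar levels, so that dilution offers little protection. Nor would 1 mM substrate overcome noncompetitive inhibition.

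Would my checks reveal this? The quench correction and methylumbelliferone standards tell me how well I see the product, but nothing about how fast it was made. Untransformed controls read near zero with or without inhibitors, and all ten lines share their species' chemistry.

The effect needn't be extreme. If, for illustration, Arabidopsis extract left 40% of the activity and tobacco extract left 80%, identical amounts of enzyme would give the whole twofold difference. That is quite plausible in crude extracts this concentrated, and still less would move rice in the ranking.

I would conclude that the tobacco extracts show twice the activity, but that neither the ratio nor the order of enzyme amounts is established. The rates probably underestimate GUS by a different factor in each species. I would add a known amount of purified E. coli GUS to each extract and to buffer, then divide each sample's rate by the fraction of added activity recovered. Dilution or desalting would provide a cross-check. Only a difference surviving that correction would indicate more active reporter per milligram of leaf.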